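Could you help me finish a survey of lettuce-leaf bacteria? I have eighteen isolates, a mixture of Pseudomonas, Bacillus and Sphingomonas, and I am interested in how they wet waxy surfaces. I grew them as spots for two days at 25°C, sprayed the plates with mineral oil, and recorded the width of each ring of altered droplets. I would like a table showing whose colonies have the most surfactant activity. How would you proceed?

I would test colony extracts from all eighteen before making that table. Your genera probably make different surfactants, and ring width rewards those that move easily over agar. An excellent wetting agent that stays beside its colony could rank low on every repeat. I cannot predict how much this affects your collection, but paired measurements will show you.

Grow three independent cultures of each on duplicate plates under your usual conditions, and spray one set. From the other, scrape each colony into 500 µL of sterile water and vortex for 10 seconds, equalizing optical density if growth differs. Pipette 20 µL onto flat Parafilm and photograph it one minute later. Do likewise with water, 1% SDS and a nonproducer extract. Convert the diameters using (sample − water) / (SDS − water).

Sort your table by this score, which reflects activity recoverable in water, and list ring width beside it as surface reach. Plot one against the other and retest disagreements, keeping the columns separate. Very hydrophobic compounds may extract poorly, and only isolates negative in both tests should be labeled inactive.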